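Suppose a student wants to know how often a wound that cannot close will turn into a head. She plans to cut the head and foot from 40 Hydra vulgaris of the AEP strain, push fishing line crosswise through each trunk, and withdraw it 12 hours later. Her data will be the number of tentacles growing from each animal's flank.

**1. What should she expect?**
She should expect no lateral heads. This treatment produces ectopic oral structures in strains Basel and 105, but not in AEP.

**2. Would checking Wnt expression warn her?**
No. Twelve hours of impalement raises Wnt pathway expression in all three strains.

**3. What should she change?**
She should change the animals. An untested stock would need a pilot beside Basel, so the direct route is to obtain Basel or 105, keep both amputations and the 12 hours, and count ectopic tentacles on day four.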